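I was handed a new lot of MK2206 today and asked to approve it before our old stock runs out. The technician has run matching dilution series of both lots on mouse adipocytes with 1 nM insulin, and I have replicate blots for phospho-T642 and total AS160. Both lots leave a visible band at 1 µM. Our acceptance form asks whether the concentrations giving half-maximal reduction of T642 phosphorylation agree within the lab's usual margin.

The quantity on the form is inhibition of T642 phosphorylation itself, compared between two lots in one assay. These blots measure that directly.

The leftover band would matter if I were using it to judge how much Glut4 still reaches the surface. MK2206 can eliminate that insulin response well before the band goes, so I would then set the dose by translocation and look for rescue by resistant Akt2-W80A. That separation has not been consistent across labs, and I would check it by running both assays side by side. Today I am neither choosing a blocking dose nor drawing a conclusion about trafficking.

So I will do the ordinary analysis. I will make sure the exposures are in the linear range, divide phospho-T642 by total AS160 and normalize to insulin with vehicle on each blot. Then I will fit both curves, letting the lower plateaus sit above zero, and calculate the ratio of their midpoints with its uncertainty. If that falls within our margin, I will sign off the lot.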